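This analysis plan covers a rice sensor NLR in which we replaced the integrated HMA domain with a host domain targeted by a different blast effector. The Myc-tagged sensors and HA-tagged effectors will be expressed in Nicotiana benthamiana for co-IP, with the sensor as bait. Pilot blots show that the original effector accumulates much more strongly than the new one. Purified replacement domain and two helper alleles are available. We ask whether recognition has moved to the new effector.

The primary outcome will be helper-dependent cell death. Co-IP cannot decide the question, because the original effector may stay associated with the retained sensor regions without activating them. Leaf assays will include no-effector and no-helper controls, and we will try the second helper allele if the chimera is autoactive.

From the first co-IP onward, we will include a sensor whose HMA domain is deleted and whose flanking domains are fused. Wild-type, chimeric and deleted sensors will each be paired with both effectors, giving six combinations. We will balance inputs by lowering the abundant effector's Agrobacterium density, initially from an OD600 of 0.6 to 0.06. Dilution will not replace the deletion. Calorimetry will assess binding to the replacement domain, and a stable protein confirmed not to bind in vitro will serve as the negative co-IP control.

We will conclude that recognition has moved if the new effector binds, co-precipitates and activates the chimera while the original fails to activate it. An original-effector band that persists after deletion, without binding or death, will be reported as unproductive association whose site and directness remain unknown.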